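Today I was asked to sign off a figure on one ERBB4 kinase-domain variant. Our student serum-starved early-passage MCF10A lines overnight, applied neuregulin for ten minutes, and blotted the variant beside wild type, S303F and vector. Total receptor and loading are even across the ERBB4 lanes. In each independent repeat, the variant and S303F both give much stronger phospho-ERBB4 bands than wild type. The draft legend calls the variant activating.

My concern with this protocol arises when a variant matches wild type and someone calls it inactive. Overnight starvation and a brief pulse can hide real activation. Such a match would send me to eight days without EGF in serum-containing medium, with and without neuregulin, before drawing conclusions.

This variant, however, exceeds wild type every time. Nothing has been hidden, and a tendency to miss activators is no reason to discard one that the assay detects. Even receptor levels also rule out faded wild-type expression as the explanation.

I will therefore do the ordinary review. I will confirm that the exposures are unsaturated, divide phospho-ERBB4 by total ERBB4 in each lane, and express that relative to wild type on the same membrane. The figure should show the individual repeats and the total receptor panel.

The legend can keep "activating", with the stimulation conditions stated. Growth data would strengthen the story and would be needed to claim transformation, but this phosphorylation result needs no longer deprivation.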